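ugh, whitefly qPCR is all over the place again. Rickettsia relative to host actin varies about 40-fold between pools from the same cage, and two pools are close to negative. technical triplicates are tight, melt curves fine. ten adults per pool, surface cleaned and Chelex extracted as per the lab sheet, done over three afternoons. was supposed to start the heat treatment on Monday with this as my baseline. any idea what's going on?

My first suspect is prep differences between afternoons, especially bleach carryover (if your sheet uses it) or uneven grinding. Sort the raw Cqs by day, and rerun high and low pools at 1:10. Late actin suggests poor or damaged DNA, while a shift well under 3.3 cycles means inhibition, often from Chelex carryover. Either way, extract fresh pools in one sitting, skipping bleach, grinding thoroughly and spinning the resin down.

If actin is steady and there's no day pattern, the cage may be only partly infected, or the pools may differ in sex and age. Test 20 to 30 similarly aged females individually. If some are negative, track prevalence and titre separately, or start a line from infected mothers.

Don't use this baseline. Keep Monday if the repeat is consistent, and run unheated controls alongside.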